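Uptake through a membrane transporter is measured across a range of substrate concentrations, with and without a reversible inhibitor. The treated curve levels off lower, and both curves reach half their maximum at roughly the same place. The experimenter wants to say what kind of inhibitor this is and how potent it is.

Such curves blend resting, outward-facing carriers with cycling ones, which accumulate facing inward if their return is slowest. The cycling fraction is θ = [S]/(KM + [S]). Weighting each population's sensitivity gives

1/IC50 = (1 − θ)/Kic + θ/Kiu,

with Kic for resting and Kiu for cycling carriers. Inward preference lowers Kiu, so substrate can cut IC50 perhaps threefold while noise hides the KM decrease. That size is sparsely documented. Before assigning a mechanism, measure IC50 in parallel far below and well above KM. Only a ratio tightly bounded around 1 supports pure noncompetitive inhibition.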